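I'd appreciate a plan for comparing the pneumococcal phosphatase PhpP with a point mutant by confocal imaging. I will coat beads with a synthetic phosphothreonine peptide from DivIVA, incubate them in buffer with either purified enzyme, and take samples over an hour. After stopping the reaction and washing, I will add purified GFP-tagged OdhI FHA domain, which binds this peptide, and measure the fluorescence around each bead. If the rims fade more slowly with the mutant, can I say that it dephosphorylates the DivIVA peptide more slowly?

A hasty reading of FHA fluorescence gets the target's identity wrong when the probe has a cell full of phosphoproteins to choose from. In live pneumococci, the signal depends on one substrate, residues outside the motif contribute, and swapping motifs weakens recruitment without redirecting it. That is why cellular signals are assigned with non-phosphorylatable mutants.

Your beads carry one synthetic phosphopeptide, and everything else you add is purified. There is no competing substrate that could be more abundant, more accessible or equipped with an extra binding surface. The phosphate-dependent rim signal belongs to your peptide, so the ordinary analysis is right.

1. Coat one batch of beads and divide it between the reactions, so that both start with the same amount of peptide.
2. Add equal concentrations of wild-type and mutant PhpP in the same manganese-containing buffer at the same temperature. Include the usual sample without enzyme, and use uncoated beads for background.
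3. Withdraw aliquots at the start and at intervals through the hour, spacing the early ones closely. Stop each with EDTA in excess over the metal, and wash the beads.
4. Add the same concentration of fluorescent FHA domain to every aliquot and allow binding to reach equilibrium.
5. Image the beads through their equators with fixed laser power and gain, keeping the brightest rims within the detector's range.
6. Measure mean rim intensity, subtract the value for uncoated beads, and divide by the starting value.
7. Plot the remaining signal against time for each enzyme. Repeat with independent reactions, and compare the times taken to fall to half the starting signal.

If the mutant consistently takes longer, report that it dephosphorylates the DivIVA peptide more slowly than wild-type PhpP under your assay conditions.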